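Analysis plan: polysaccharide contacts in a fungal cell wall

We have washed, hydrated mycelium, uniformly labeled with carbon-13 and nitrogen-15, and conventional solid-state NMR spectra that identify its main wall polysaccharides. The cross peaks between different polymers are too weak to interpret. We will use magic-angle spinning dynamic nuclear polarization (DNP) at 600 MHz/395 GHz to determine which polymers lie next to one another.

Samples will be ground in the radical solution. Stirring or soaking intact mycelium can give no enhancement at any duration, probably because the radical cannot reach the tightly packed polymers. Forfeiting a roughly 30-fold gain would lengthen averaging about 900-fold.

We will add 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume) to about 5 mg of moist mycelium and grind for 10–15 minutes. About 3 mg will be packed into a 3.2 mm sapphire rotor and cooled to about 100 K.

Before scheduling correlation experiments, we will calculate ε = I(on)/I(off) from carbon cross-polarization spectra differing only in microwave irradiation. We will use the anomeric peaks at 99–105 ppm, aiming for ε near 30 and a buildup time of 3–5 seconds. Poor wall enhancement with enhanced solvent will prompt regrinding. If neither is enhanced, we will check the radical and microwaves.

These targets are provisional because evidence across species is thin. Conventional spectra taken before and after grinding will be compared for structural changes.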